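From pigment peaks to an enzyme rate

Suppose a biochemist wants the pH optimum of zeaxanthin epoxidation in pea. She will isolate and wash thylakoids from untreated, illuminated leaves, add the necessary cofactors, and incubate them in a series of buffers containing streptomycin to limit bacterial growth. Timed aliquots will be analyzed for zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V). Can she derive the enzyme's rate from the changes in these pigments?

Yes. Each epoxidation turns Z into A or A into V, lowering Z + 0.5A by half a unit while the pool stays constant. With D = (Z + 0.5A)/(V + A + Z), the net rate per pool molecule is therefore −2 × dD/dt.

Streptomycin slows this reaction in detached pea leaves recovering from light stress, but it does not directly inhibit the epoxidase in isolated thylakoids. Her leaves never meet the drug, and washed membranes lack the stroma and ongoing repair through which it might act indirectly. She should fit the initial slopes as usual and take the pH with the highest rate.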